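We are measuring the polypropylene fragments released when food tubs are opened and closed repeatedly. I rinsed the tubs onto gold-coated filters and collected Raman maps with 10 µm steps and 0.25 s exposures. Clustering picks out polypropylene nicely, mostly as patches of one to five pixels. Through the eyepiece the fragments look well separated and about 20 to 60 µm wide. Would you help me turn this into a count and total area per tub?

Your patches are too small for the fragments you can see. A round fragment 40 µm wide should cover about a dozen of those pixels. Most likely the outer spectra are too weak to be assigned, and some fragments have no assigned pixels at all. Maps like these can understate number roughly twofold and area roughly threefold, though too variably to correct by a fixed factor.

Here is what I would do. Secure each filter flat and capture darkfield images, allowing over 50 pixels for the smallest fragment. Smooth them slightly and run local thresholds with windows near 49 and 9 pixels for big and little pieces. Refine the settings on a few manually annotated images, watching both overlooked and spurious objects.

Next, park the laser near the middle of each object for about 20 s and compare the spectrum with your library. Report how many are polypropylene and the sum of their imaged areas.

Other groups have had mixed results, so verify my diagnosis by superimposing your maps on the images and calculating the share of confirmed area they recovered.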